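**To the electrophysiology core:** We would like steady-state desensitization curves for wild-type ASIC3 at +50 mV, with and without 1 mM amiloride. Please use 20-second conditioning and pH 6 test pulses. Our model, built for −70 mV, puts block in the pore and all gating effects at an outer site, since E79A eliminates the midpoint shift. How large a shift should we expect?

**Reply:** Your model locates an action by the mutation that eliminates it. Because a protein's functions share machinery, one substitution often damages several, and the intended one receives all the credit. A yeast replication complex offers an example: a mutation meant to stop only ATP hydrolysis also weakens DNA binding under stringent conditions, exaggerating the need for hydrolysis.

E79A moves the desensitization midpoint by half a pH unit or more before any drug is added. It may therefore spoil the process that amiloride modifies while leaving binding intact. If the drug really acts within the membrane field, your model could overpredict the shift at positive voltage.

For ASIC3, that overprediction is known to occur. Expect about 0.1 units at +50 mV, against roughly half a unit at −70 mV. Block also weakens there, possibly because the same drug molecule both plugs the pore and hinders desensitization. Slowing of current decay persists, so each effect needs its own voltage test.

We suggest booking both voltages, with matched calcium and pipette solutions and concurrent controls. We would measure block and decay separately, sample every 0.05–0.1 units around the control midpoint, and keep some acidic points in case your shift is larger.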